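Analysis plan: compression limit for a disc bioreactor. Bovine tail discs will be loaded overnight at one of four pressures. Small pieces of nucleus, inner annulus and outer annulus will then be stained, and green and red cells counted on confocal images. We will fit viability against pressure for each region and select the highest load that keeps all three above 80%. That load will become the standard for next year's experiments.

Only counts from pieces treated before staining with Collagenase P (1 mg/mL, 1 hour, 37°C) will enter the fit. Otherwise, even in small pieces, Calcein AM can miss living outer annulus cells while ethidium labels dead ones. Tissue about 90% alive could score a few percent, disqualifying every load.

Each region will have identically processed fresh and killed controls, which should give above roughly 85% and near zero, calculated as 100 × green/(green + red). Killed tissue looks red even when calcein fails, so fitting will wait until every fresh control passes.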